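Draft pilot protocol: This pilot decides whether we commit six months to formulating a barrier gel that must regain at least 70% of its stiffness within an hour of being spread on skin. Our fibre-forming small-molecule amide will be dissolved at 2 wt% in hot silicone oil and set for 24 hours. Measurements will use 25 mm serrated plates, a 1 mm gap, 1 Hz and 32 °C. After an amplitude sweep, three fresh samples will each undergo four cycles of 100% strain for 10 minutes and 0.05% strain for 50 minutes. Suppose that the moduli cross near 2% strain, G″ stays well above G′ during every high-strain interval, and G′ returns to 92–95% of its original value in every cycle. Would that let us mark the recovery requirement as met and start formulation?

Wall slip could mimic breakdown and recovery, but serrated plates make it less likely. The 0.05% probe is well below the 2% crossover, so it should not disturb rebuilding. The temperature suits skin, 50 minutes falls within the hour, and repeated recovery in three fresh samples argues against chance or progressive fatigue. The gel would evidently recover from this particular deformation.

What remains is whether the fibres experience anything like spreading. At 100% strain in a 1 mm gap, the plate rim moves just 1 mm each way and returns, with a peak shear rate near 6 s⁻¹. That can release junctions and put G″ above G′ while leaving long fibres or whole clusters intact beside their original neighbours, ready to reconnect. Ten minutes only repeats the same small excursion. By contrast, a finger moving at an assumed 10 cm/s over a 0.1 mm film imposes about 1,000 s⁻¹ and hundreds of strain units in one stroke. Fibres can then be separated, aligned and snapped.

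That difference matters for a small-molecule gelator whose network grew on cooling from hot solution. At 32 °C, little amide may remain dissolved to repair broken fibres and branch points. The gel could therefore recover almost fully after oscillation yet poorly after rubbing. This is a risk rather than a predicted failure, but neither the crossover nor the repeated cycles excludes it, and six months depend on the answer.

The requirement should not yet be marked as met, and confidence in that judgment is high. Fresh samples should first undergo continuous shear near 1,000 s⁻¹ for a realistic application time, such as 30 seconds, in a narrower gap, with a check that the material stays between the plates. Formulation should start if G′ at 32 °C then regains at least 70% of its unsheared value within the hour.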